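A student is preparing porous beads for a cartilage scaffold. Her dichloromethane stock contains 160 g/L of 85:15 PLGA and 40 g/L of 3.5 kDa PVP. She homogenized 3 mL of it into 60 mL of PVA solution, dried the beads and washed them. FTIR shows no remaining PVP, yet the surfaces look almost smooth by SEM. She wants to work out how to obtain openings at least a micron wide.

Three milliliters in sixty is an oil-to-water ratio of 5% v/v, well beyond the range that gives this blend large pores. Her spectrum shows that the PVP is gone, but cannot show when it left.

Consider how a pore forms. PVP must occupy a sizable domain when the surrounding PLGA hardens, and hardening requires solvent to leave. A bath of volume W dissolves only about 0.010W to 0.015W of dichloromethane, here 0.6–0.9 mL. The remainder must wait for evaporation. With 3 mL, droplets may stay liquid long enough to lose their PVP to the water.

The obvious correction is to use less oil than the bath can dissolve. However, almost immediate hardening could fix the domains before they grow. These opposing effects imply a maximum at an intermediate delay, somewhat above saturation.

That mechanism is unproven, and the position of the maximum is empirical. At 80/20, pores are submicron near 1%, micron-scale at 2–2.5%, and small or missing from 3%. Hence:

Starting oil volume = 0.02 × W = 1.2 mL.

She should inject that much of her 200 g/L stock into 60 mL of 0.5% w/v PVA and homogenize at 10,000–13,000 rpm for one minute. Overnight evaporation at room temperature is followed by freeze-drying, washing out PVP and sieving to 40–100 µm. She should then repeat the FTIR and measure several beads by SEM.

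Because support for the window is thin, she should also try 0.9, 1.5 and 1.8 mL, and recheck after altering polymer grade, concentration, mixing or evaporation.

Only then should she enlarge the pores by moving toward 40/60 PLGA/PVP at 2%. An optional etch in 0.25 M sodium hydroxide and ethanol (30/70 v/v) lasts 0.5–3 minutes and ends with fiftyfold dilution in water. Five minutes risks destroying the cores.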